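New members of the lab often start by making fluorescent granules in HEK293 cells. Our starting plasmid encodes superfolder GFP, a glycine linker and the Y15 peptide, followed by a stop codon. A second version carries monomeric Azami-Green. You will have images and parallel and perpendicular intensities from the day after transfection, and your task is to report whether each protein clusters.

1. Reclone with full-length Y15 at the N-terminus, ahead of the linker, or insert HA between Y15 and the stop. This matters most, because Y15 can assemble poorly when nothing follows it.
2. Test both layouts against the starting plasmid at similar expression, because the placement rule has little evidence behind it.
3. Run untagged and central-proline tag controls for each cargo to define the unassembled baseline.
4. Subtract untransfected-cell signal from both channels, since background distorts the ratio. Calculate anisotropy from the parallel and perpendicular intensities as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Good superfolder GFP assembly roughly halves r.
5. Read every image with its r value. Puncta apparently require cargo that oligomerizes, so monomeric Azami-Green can be diffuse yet clustered, with low r. Diffuse signal with baseline r suggests failure.
6. Pellet the lysates for independent confirmation, as controls should stay largely soluble.
7. Use tagged tetrameric Azami-Green when you need strong granules, because its subunits probably bridge fibrils. Expect them to be solid-like.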